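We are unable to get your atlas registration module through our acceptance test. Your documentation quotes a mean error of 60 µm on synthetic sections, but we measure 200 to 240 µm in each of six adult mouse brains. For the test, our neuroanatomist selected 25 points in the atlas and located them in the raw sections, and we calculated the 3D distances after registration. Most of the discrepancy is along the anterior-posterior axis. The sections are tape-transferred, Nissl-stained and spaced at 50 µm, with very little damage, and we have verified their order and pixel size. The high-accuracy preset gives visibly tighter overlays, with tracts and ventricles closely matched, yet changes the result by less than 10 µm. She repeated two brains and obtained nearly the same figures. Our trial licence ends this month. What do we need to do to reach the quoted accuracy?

You may not reach 60 µm on this test, even with good registration. Synthetic sections are easier and have exact ground truth, whereas your figure includes landmark placement error, which can dominate.

To measure it, reslice the atlas obliquely at 50 µm spacing and apply known shifts and warps. Have your neuroanatomist mark this stack blind, choosing sections herself, and register it with unchanged settings. Calculate her error, the module's and the combined error.

Also plot your real signed anterior-posterior errors:

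- Most likely, landmarks are being identified a few sections from their atlas level, giving each its own bias across brains. Repeats cannot reveal this. Have a second anatomist mark two brains blind, though they may share biases, and replace ambiguous points with sharp ones, such as the anterior commissure's midline crossing.
- A shared offset or smooth gradient suggests incorrect section position or cutting angle, which tight overlays can conceal. Correct those and rerun.

If her error alone approaches 200 µm, your test probably cannot resolve 60 µm. Base acceptance on the module's simulated error and on real error being comparable to hers, without subtracting. If hers is much smaller and the discrepancy persists, send us the point sets and request a trial extension.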